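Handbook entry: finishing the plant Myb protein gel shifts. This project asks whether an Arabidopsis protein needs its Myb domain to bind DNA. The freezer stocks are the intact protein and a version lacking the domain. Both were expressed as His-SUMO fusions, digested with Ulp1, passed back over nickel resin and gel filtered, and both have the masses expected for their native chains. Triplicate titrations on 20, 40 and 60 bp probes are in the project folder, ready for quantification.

1. Read the preparation record. A deletion can look falsely severe when an attached tag blocks a DNA contact that the shortened protein relies on. These stocks lost their tags during purification, so that cannot happen here. Compare them directly, without making further constructs.
2. Subtract background and calculate the bound fraction in each lane as bound signal divided by total signal. This corrects for uneven loading.
3. Fit each titration for KD, using the quadratic binding equation if the probe concentration approaches KD. The simple hyperbola assumes that binding barely depletes free protein.
4. Divide the deletion's KD by the intact protein's KD for each probe, and give the replicate error. Keep the lengths separate, because some contacts only fit on longer DNA.
5. Look over the gel filtration traces, since a change in oligomeric state affects how you explain weaker binding.
6. Report that the domain is required if binding vanishes on all probes, or that it contributes if binding is reduced. The finding applies to the proteins themselves and needs no caveat about fusions.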